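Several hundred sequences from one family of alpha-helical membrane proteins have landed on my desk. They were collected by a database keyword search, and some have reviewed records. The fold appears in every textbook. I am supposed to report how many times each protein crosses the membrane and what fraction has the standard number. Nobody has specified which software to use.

I should test several predictors on well-characterized members of this family, then report curated counts or a consensus anchored in experiments. General scores come from nonredundant proteins, while a family can repeat one troublesome feature hundreds of times. Neither a textbook fold nor a profile-based algorithm rules out getting half the counts wrong. Labs have had mixed results, including reversed rankings, so I'll measure performance in each large subfamily with my own pipeline.

The reviewed records will tell me what fraction should be canonical, given that keywords catch outsiders. For the consensus, I'll cut off transit and signal peptides, marking the end left by a signal peptide as non-cytosolic. A label's support at a residue is the weight voting for it divided by all the weight. I'll use per-protein accuracy for predictor weights and about 20 for experimental evidence, and let those supports constrain a topology hidden Markov model.

Reliability is the mean posterior probability along the best path. I'll recalibrate a starting cutoff of 0.85 and examine low scorers, divided votes and odd counts.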